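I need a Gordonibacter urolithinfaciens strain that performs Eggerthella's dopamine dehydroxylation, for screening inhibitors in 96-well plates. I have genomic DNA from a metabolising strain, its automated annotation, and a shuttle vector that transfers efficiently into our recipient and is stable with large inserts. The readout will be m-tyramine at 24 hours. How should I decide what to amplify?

Getting DNA into an unconventional anaerobe is what worries most people, but your vector takes care of that.

The harder matter is drawing a boundary around a function when your only guide is a list of predicted names. Software can spot a catalytic subunit much more readily than the proteins on which it depends. These probably help to build or power the enzyme, and their absence may become apparent only in a species that cannot replace them.

Following your annotation, you would keep the membrane anchor and skip a helicase-domain protein and a hypothetical protein. As it happens, the anchor is dispensable and the other two are essential, so even your uninhibited wells would be blank.

Amplify the full dopamine-responsive cluster, dadhA–I, together with dadR and dadS and the native promoters. This secures the catalytic and iron–sulfur subunits, the activator, and all five necessary accessory genes, dadhD–H. The host's own dehydroxylase machinery won't cover for them. Establish by LC–MS/MS that the strain makes m-tyramine before setting up plates, since detectable enzyme can be inactive. Should you later want a smaller plasmid, dadhC, dadhI and dadS can each be removed alone, but assay any combination afresh before screening with it.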